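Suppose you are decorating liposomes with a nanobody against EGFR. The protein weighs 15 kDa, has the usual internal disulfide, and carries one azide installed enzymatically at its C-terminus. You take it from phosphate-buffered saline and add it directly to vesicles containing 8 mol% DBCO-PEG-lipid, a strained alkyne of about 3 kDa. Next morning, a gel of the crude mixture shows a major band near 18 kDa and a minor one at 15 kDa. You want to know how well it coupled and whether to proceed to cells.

Before trusting a coupling yield, ask how many reactive sites the protein had. Nanobodies can acquire unintended ones when they are reduced for maleimide coupling. A generous TCEP treatment may open the buried disulfide as well as freeing the terminal cysteine, and the protein can end up with three anchors. In that setting, we shorten the reduction and thin out the maleimide.

Now look at what went into our tube. The protein went directly from saline to the vesicles, with no reduction, and it attaches through its single azide. Nothing in this procedure opens the disulfide. We can therefore take the gel at face value: 15 plus 3 is 18, and the major band is the intended conjugate.

The analysis is routine. First, use the crude mixture, as we have here, because it still contains the protein that failed to couple. Make sure a lane of starting nanobody is alongside to identify the lower band.

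Second, image the gel below saturation, subtract the background, and measure both bands. Divide the upper band's intensity by their sum. That is your coupling efficiency, to the accuracy that protein staining allows. Multiply it by the amount of nanobody added to estimate how much was attached.

Third, remove the free protein by size exclusion or dialysis, since it would compete with your liposomes for the receptor. Measure the recovered lipid so that you can give every well the same dose.

Finally, go to cells. Compare an EGFR-positive line with a negative one, include undecorated liposomes, and confirm that excess free nanobody blocks the signal. Those are the controls any targeted particle needs, because a gel tells you about attachment and cannot tell you about binding. There is no reason to reformulate this batch before running them.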